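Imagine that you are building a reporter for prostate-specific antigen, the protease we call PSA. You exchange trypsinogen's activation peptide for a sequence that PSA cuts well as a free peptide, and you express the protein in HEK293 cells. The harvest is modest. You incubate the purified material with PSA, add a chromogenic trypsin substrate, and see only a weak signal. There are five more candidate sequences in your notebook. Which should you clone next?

Clone the same one again, with the acidic propeptide restored. The order is signal peptide, entire native propeptide, PSA site, mature trypsin. PSA must cut exactly at the mature N-terminus, removing everything upstream. Omitting the propeptide can lower expression and leave severalfold less activity, so five more swaps might all disappoint you. Make both versions side by side, and record yield separately from activity per milligram after activation. That check matters because the evidence covers few constructs. And keep enterokinase out of your samples, since it still activates this design.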